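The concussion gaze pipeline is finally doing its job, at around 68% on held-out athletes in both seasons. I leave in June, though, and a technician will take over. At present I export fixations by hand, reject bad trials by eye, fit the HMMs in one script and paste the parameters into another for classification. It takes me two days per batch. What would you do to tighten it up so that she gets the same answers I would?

I would turn it into one command that runs from raw recordings to scores, and tackle trial rejection first, because that judgement leaves when you do.

1. Freeze a reference now. Archive both seasons' raw files, exclusions, parameters, data splits and predictions, along with the current scripts.

2. Turn your rejections into rules. Reasonable starting points are more than 25% missing samples, drift above 1° or fewer than three fixations. Tune these against your past decisions with diagnosis hidden, never against accuracy. Then compare rejection rates by group, since concussion itself can make gaze look messy.

3. Script the export with fixed fixation-detection settings. If the vendor software prevents that, save a preset and have the pipeline check columns, units and trial counts.

4. Make the HMM fits repeatable. Use a recorded seed and about 50 restarts, keep the best likelihood, and order states by a fixed rule, such as matching to reference regions. Check whether you currently reorder them by eye while pasting. A fixed seed can hide dependence on starting values, so before handover, repeat the fitting and classification under at least ten seeds chosen beforehand. Report every seed's accuracy and never pick the best. Your 68% may well hold, but if athletes change class, add restarts or simplify the model and check again.

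5. Replace the pasting with a file keyed by athlete and session. Save the trained classifier and its scaling so that new batches are scored without retraining.

6. Put the code and one settings file in Git, and lock package versions. A container is worthwhile if it must run on several machines.

7. Produce a short report per batch showing exclusions, calibration errors and state overlays, with clear limits for when to stop and whom to ask.

Rerun both seasons and compare each athlete's score, since 68% can hide different individual predictions. If the new rules change the accuracy, report the new figure. Where rules cannot capture your judgement, flag those trials for blinded, logged review against a gallery of about 20 examples.

By April, have her process a batch from your written instructions alone while you do it independently. Fix every disagreement, then keep that batch as the test she reruns after any change.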